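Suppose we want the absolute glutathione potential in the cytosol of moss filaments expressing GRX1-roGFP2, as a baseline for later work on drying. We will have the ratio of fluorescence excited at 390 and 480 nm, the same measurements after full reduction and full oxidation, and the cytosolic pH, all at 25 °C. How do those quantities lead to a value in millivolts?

Anchor the calculation to your own construct's midpoint, E°′, for the following reason.

Fluorescence sums contributions from reduced and oxidized molecules. Solving that mixture for the oxidized fraction gives OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where R is the measured ratio, Rred and Rox are its endpoints, and k is oxidized over reduced intensity at 480 nm.

At equilibrium with glutathione, the two-electron Nernst equation gives E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7).

Because E°′ is simply added, its error transfers millivolt for millivolt. The purified fusion titrates about 10 mV below free roGFP2's −280 mV, so borrowing that figure risks an equally large error toward oxidation.

To find E°′, impose known potentials with DTT (standard potential −323 mV). Equilibrate free and fused proteins side by side for 2–3 hours, degassed at pH 7.0, and fit the same equation.

Better accuracy in moss is not guaranteed. The shift isn't established in cells, and a biased titration could add error. Confirm that the midpoint is independent of time, starting state and buffer strength, then use it and report it with the pH.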